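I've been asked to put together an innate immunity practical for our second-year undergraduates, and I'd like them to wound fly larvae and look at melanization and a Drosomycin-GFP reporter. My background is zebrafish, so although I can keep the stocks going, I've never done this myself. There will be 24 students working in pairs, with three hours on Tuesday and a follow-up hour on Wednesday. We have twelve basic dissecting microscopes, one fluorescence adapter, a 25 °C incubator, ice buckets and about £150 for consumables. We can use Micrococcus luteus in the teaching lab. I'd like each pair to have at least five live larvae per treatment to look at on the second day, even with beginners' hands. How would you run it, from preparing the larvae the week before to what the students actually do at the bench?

I'd run three treatments (unpricked, clean prick and M. luteus prick), with 15 larvae each per pair, expecting beginners to lose half. That is 540 larvae, so raise about 800.

Expand the stock early, then let adults lay in six to eight bottles from Friday evening to Saturday midday. At 25 °C you'll have young third instars on Tuesday. Start the bacteria on Sunday or Monday at 30 °C, then pellet and resuspend them in a little PBS before class. Wash larvae out of the food, avoiding wanderers, which will pupate overnight. Spend the money on minutien pins mounted on sticks, paintbrushes, mineral oil, parafilm and apple juice agar plates.

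On Tuesday, demonstrate and let students practise on five spares. They then put larvae in 50 µL of mineral oil on stacked parafilm, steady each with a brush and prick shallowly in the side near the rear. Oil helps keep in the gut and fat body, which often burst out in buffer. Do clean wounds first, then dip the infection group in bacteria before pricking in a separate oil drop. Keep all three groups in oil on ice for ten minutes. Larvae recover in lidded plates with a little yeast paste at 25 °C, and black spots appear within the hour.

On Wednesday, pairs count survivors and spots while taking four-minute turns at the fluorescence adapter. Expect the strongest fat body GFP after infection, and a weaker response to clean wounds.

Rehearse it once beforehand to check survival and bacterial dose, taking photographs, and prick a spare set yourself on Tuesday for pairs who run short.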